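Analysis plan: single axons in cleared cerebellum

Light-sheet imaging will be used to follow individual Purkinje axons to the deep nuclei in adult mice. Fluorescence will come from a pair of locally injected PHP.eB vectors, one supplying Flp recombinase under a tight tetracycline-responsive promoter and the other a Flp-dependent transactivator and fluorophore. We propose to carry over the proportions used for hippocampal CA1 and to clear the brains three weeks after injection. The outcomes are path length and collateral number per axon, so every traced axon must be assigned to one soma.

The driver dose will be set in the cerebellum before any brain is committed to the main series. CA1 is sparsely labelled at driver:amplifier ratios of 1:10,000–1:1,000, whereas Purkinje cells reach similar sparseness at about 1:30. Carrying the hippocampal proportions over could leave too few axons to analyse.

**Stocks.** The ratios are volumes of driver at 1.85 × 10^13 vg/ml and amplifier at 1.33 × 10^13 vg/ml. We will adjust for our own titres and add a constitutive infection marker of another colour.

**Mixtures.** The first candidate, 1:30, will contain 3 µl of undiluted amplifier, 1 µl of tenfold-diluted driver and 1 µl of twofold-diluted marker. For 1:300 and 1:3,000, the driver will instead be diluted a hundredfold and a thousandfold. Nothing else will vary.

**Delivery.** Each pilot site will receive 250 nl by direct injection. We will not use retro-orbital delivery, which labels almost nothing with these vectors even at 1:3.

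**Counting.** At three weeks, we will divide the number of labelled Purkinje somata by the number of marker-positive Purkinje somata. Without that denominator, a poor injection would resemble a low driver dose. The centre, where labelling is denser, will be scored separately from the periphery. Some interneurons are labelled at 1:30 and will be excluded, while granule cells remain unlabelled.

**Traceability.** We will examine cleared pilot tissue for separable arbors and for axons that can be followed from a single soma.

**Amplifier economy.** A lower amplifier dose might suffice. Before reducing it, we will repeat the preferred mixture with tenfold less amplifier and unchanged driver and marker doses, retaining the concentrated version if cells become fewer or dimmer.

**Decision.** Any change of capsid, recombinase, promoter variant or survival time will trigger a fresh titration. Otherwise, the full series will use the pilot ratio that provides enough individually traceable cells.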